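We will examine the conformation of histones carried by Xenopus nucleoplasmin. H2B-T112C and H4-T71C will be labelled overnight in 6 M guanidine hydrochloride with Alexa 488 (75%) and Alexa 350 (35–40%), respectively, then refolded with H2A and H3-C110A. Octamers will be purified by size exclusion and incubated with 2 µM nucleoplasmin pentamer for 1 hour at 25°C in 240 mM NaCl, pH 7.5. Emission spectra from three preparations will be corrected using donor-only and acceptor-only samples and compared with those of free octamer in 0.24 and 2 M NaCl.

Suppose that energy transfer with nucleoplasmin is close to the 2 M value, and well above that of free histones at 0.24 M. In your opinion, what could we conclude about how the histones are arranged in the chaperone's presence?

I picture each histone spending the night unfolded, acquiring its dye, then refolding with its partners. Could the dye spoil its packing or its binding to nucleoplasmin? Badly assembled material is largely removed by size exclusion, and a few small dyes are unlikely to mask the broad basic surfaces that nucleoplasmin grips. Failed binding would also leave transfer near the low value for free histones, so I can dismiss that worry.

On entering 240 mM salt, an unaccompanied octamer quickly separates into H2A-H2B dimers and an H3-H4 tetramer, parting donor from acceptor. The low-salt control shows this happening. With nucleoplasmin, the histones instead spend the hour against acidic tracts that screen their repulsion, much as 2 M salt does.

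Could they merely be sitting separately on one chaperone? With a Förster distance of roughly 5 nm, that could give some transfer. However, the steep distance dependence makes a chance match to the 2 M value less likely than retained packing.

I would conclude that nucleoplasmin holds H2A-H2B and H3-H4 together in a compact, probably octamer-like arrangement at a salt concentration where they would otherwise separate. This rests on average H2B-H4 proximity, so it does not establish the stoichiometry or show that every native contact survives.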